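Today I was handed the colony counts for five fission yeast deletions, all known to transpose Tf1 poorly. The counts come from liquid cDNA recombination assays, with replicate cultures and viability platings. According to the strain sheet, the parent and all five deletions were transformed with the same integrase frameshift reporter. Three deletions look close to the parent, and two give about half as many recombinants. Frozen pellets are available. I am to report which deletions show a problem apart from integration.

My first question is whether the parent is a fair reference. A frameshift baseline causes trouble when the host mutants carry intact integrase, since the protein boosts recombination without catalyzing anything. The mutants then have an advantage over the control that can hide an earlier defect. Here every strain carries the frameshift, so none has that advantage. Only the host differs, and Tf1 makes cDNA without integrase. I can compare directly with the parent and need no new constructs.

1. I will divide recombinants by viable cells for each culture, correcting for dilution, so that poor survival is not mistaken for poor recombination.

2. I will divide each deletion's mean frequency by the parent's. On this scale, a host with no effect should score about 1.

3. I will judge each shortfall against the variation among replicates. If the two low strains stay near 0.5, they have a defect that failed integration cannot explain, because the parent's element cannot integrate either.

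4. I will quantify Gag from all the pellets against a loading control. A drop of twofold or more would point toward expression or protein stability. These samples cannot tell me about integrase abundance.

5. I will measure mature cDNA by DNA blot. Low cDNA with normal Gag would suggest a problem in making or keeping cDNA. Normal cDNA would leave nuclear import and recombination itself open, since the blot does not show where the cDNA is.

If the counts hold up, I will report that two deletions impair something other than integration, without excluding an additional integration defect. For the other three, I will report that this assay detects no such problem. They remain possible late-step candidates, although recombination is too indirect to prove a role in integration.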